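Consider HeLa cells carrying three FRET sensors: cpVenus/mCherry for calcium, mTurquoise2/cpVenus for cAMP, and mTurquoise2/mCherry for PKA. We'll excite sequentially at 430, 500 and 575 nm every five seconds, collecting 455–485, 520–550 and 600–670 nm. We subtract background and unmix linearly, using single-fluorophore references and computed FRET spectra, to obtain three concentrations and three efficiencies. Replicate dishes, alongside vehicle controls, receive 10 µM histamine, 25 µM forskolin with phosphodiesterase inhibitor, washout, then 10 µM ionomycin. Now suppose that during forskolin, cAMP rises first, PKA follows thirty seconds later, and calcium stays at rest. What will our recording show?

Because every fluorophore appears in two sensors, we should ask whether a change in one sensor could be mistaken for a change in another. We have six informative measurements: three emission bands with 430 nm excitation, two with 500 nm, and one with 575 nm. We also have six unknowns, and the measurements carry distinct information about them.

Each sensor has its own donor–acceptor pairing. Exciting cyan and detecting yellow mainly reports transfer in the cAMP sensor, cyan to red reports the PKA sensor, and yellow to red reports the calcium sensor. Our references account for bleed-through and direct excitation. The remaining information gives the three fluorophore totals, each the sum of a different pair of sensor concentrations, so we can solve for those uniquely too. At ordinary expression levels, separate sensor molecules are too far apart for appreciable transfer between them.

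Unmixing adds some noise, but sharing fluorophores does not force the recovered traces to move together. Our five-second sampling also places about six frames within the thirty-second delay, which is enough to resolve it.

During forskolin, we will therefore see the cAMP sensor's efficiency change first and the PKA sensor's follow about thirty seconds later, each in the direction set by its design. The calcium efficiency will stay at baseline within noise, and the three sensor concentrations will remain essentially steady.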